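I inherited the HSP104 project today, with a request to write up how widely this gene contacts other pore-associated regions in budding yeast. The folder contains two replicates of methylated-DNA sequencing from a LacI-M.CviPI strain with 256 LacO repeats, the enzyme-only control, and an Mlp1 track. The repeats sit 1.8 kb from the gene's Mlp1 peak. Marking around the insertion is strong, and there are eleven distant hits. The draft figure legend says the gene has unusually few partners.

Before I keep that legend, I need to know whether this strain could have seen many partners. At 1.8 kb, the array is practically on the pore anchor. It probably has too little slack to carry the enzyme around, and such placement can cut distant calls by several-fold to more than tenfold.

I am tempted to trust the strong nearby signal. But neighboring DNA gets methylated whether or not the array can roam, so that only tells me recruitment works. Agreement between replicates does not help either, since they share the insertion.

So I need another strain. I will look for a site about 8 kb out, scan both directions for any nearer Mlp1 peak, and keep the repeat number, induction and calling thresholds unchanged. If distant calls multiply while local ones hold steady, placement is the likely explanation, and my eleven may be the closest partners. If they stay scarce, the legend becomes more credible, although I would try the other flank because the spacing guidance is thinly tested.

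For now I will write, "Eleven distant contacts were detected from 1.8 kb, which may be an undercount."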